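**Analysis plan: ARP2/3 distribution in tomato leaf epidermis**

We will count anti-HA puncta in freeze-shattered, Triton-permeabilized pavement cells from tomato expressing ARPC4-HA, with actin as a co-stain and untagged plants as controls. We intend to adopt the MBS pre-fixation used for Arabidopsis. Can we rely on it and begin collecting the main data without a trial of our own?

No. Detergent can wash ARP2/3 out during staining, but the need for MBS and its benefit are not established beyond Arabidopsis.

We will first process tagged and untagged leaves with and without MBS. Treated leaves will receive 400 µM MBS for 20 minutes, then aldehydes plus 200 µM MBS for an hour, before shattering and 0.1% Triton. We will compare actin-positive cells at identical settings.

If nothing labels, we will improve shattering. If only actin labels, we will check tag expression and antibody, then reduce detergent. If both treatments label equally well, aldehydes suffice. If MBS raises specific signal, we will keep it.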